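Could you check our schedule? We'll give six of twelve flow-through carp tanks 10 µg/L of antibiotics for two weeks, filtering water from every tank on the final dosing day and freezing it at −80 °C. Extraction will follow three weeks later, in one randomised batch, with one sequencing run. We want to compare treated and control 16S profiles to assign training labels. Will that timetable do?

Most people would ask about batch effects, but your single randomised batch deals with those.

The three-week wait is more interesting, since ongoing turnover can wipe out an early difference. Stem-cell screens lose strong hits that way, as unaffected cells outgrow the responders. In tanks, an antibiotic shift in the water can fade within a week of washout, probably through water exchange, even while skin stays altered.

That requires the community to remain in a running tank after dosing stops. Yours will be on frozen filters, collected before any washout, with nothing flushing or growing. Two weeks also allows for the slow onset seen at low doses. Keep the timetable, make your planned comparison with same-day controls, and label the treated water disturbed if it diverges.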